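**Ranking genes**

Reptile blood surveys use PCR to establish which parasites an animal carries. Primers intended for Hepatozoon can favour a relative when both are present, giving a clean sequence that hides the mixed infection.

Cloning a balanced pool of synthetic DNA can likewise leave many designs scarce, for unknown reasons, so forecasts made beforehand are too hopeful. Neither method recovers sequences as evenly as its design suggests.

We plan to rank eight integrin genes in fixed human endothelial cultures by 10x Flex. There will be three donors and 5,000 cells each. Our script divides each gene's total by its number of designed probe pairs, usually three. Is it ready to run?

The script credits every probe with working, as the cloning forecast credits every design. The total, like the clean parasite sequence, won't reveal missing contributors. An integrin with one effective probe could therefore read threefold below an equally abundant one with three.

Flex probes within a gene can differ over a hundredfold. On limited evidence, expect roughly three in ten to fall below a fifth of their gene's best. Amend the script:

1. Calculate per-probe means across real cells from the raw probe matrix, pooling donors and including zeros.
2. Divide each by its gene's highest mean, distrusting barely detected genes.
3. Try dropping probes below 0.2, averaging the survivors per cell, and normalising.
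4. Since filtering isn't proven more accurate, compare rankings with default sums and with cutoffs of 0.1 and 0.3.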